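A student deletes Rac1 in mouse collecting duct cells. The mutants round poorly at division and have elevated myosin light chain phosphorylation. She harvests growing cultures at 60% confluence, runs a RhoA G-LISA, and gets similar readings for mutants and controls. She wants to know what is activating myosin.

**Has she excluded RhoA?**

No. Rac1 loss can elevate RhoA specifically in G2, and most of her cells were in other phases.

**How would a doubling in one tenth of the cells read?**

With fraction f elevated k-fold, the ratio is roughly 1 + f(k − 1), giving an easily missed 1.1.

**What should she do next?**

She should compare genotypes in asynchronous, G1/S (double thymidine) and especially G2 cultures (about 9 µM RO-3306, 16–20 hours). She should verify enrichment by DNA content and lyse as the block ends, before either line enters mitosis.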